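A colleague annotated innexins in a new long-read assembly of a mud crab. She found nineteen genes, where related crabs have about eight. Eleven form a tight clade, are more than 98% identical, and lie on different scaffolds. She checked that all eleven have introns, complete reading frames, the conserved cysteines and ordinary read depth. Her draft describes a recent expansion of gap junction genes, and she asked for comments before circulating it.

Most people would first rule out pseudogenes and uncollapsed haplotypes, as she did. But a host-like gene inside a large DNA virus integrated eleven times passes those checks too. Such genes can have introns, and depth is normal because every copy exists. The draft needs to establish what was repeated.

She should align the eleven loci with their flanks. If similarity runs through neighboring genes, she should collect genomic BLASTN matches, build a consensus, and extend it to both ends, allowing hundreds of kilobases. Protein and profile searches can then reveal viral polymerase, capsid and envelope genes.

Next she should map the consensus back and divide the total nonoverlapping matched length by the consensus length. A result near eleven suggests one innexin per element, which she must confirm locus by locus. Copies inside a viral element are reported separately and removed from the host duplication count, and the other crabs need the same screen.

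How often this happens is unknown. If the flanks are ordinary crab sequence with no link to such an element, her duplication analysis can proceed.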